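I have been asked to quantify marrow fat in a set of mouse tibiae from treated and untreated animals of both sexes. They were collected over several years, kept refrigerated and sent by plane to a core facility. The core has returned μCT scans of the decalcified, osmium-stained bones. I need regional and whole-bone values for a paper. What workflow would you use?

Classify every tibia as intact or ruptured before you threshold anything. Old, shipped bones can lose marrow through a tear in the proximal shaft. Thresholding then reports them as lean, which can erase a treatment effect or create one if damage is uneven. The distal end still stains well, so it offers no reassurance.

Hide the group labels, adjust contrast until the decalcified wall shows, and scroll through the slices before interpolating contours. Look for a breach with missing or escaping marrow. Do not count vascular canals or weak staining alone.

Next, use a single threshold to measure fat from the growth plate to the tibia-fibula junction, and separately below it. Compare damaged and sound bones by region within each sex and treatment. Publish proximal and total results from sound bones, showing the others separately. Keep undamaged distal regions if they agree, and give each region's sample size. Where a group has no sound bones, its proximal and total values are lower bounds.

Also tally ruptures by group and handling history, since storage and flight are only suspected causes.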